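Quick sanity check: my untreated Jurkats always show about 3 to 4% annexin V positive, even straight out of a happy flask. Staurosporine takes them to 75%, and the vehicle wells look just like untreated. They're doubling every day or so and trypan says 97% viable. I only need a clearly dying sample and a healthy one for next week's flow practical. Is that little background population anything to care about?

No, 3 to 4% annexin V positive is normal for healthy Jurkats. Every culture has a few dying cells, and your growth rate, trypan count and vehicle wells all agree that these are fine. Against 75% with staurosporine, the difference will be obvious to the class.

Keep the same dose and timing, and split the cells a day or two beforehand so they stay below about a million per mL. On the day, keep samples in calcium-containing binding buffer right through acquisition, since annexin comes off in plain PBS or EDTA, and run them within about an hour of staining.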